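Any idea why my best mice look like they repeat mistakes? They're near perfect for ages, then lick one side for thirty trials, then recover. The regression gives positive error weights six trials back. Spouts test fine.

My bet is that they're drifting into a biased, disengaged state, and the regression is mistaking that for learning. During thirty trials of licking left, every error is a left choice followed by more left choices, so errors appear to promote repetition at many lags. Your best mice show it most because so many of their errors come from those runs. While engaged, they may even switch after mistakes.

Check whether the error weights barely decay with lag and repetition grows over consecutive errors. Both suggest disengagement. Also add future errors as predictors in the full dataset. If errors six trials ahead predict choice about as well as errors six back, you're seeing a slow state.

Dropping the runs gives a quick look, but for the main analysis fit a GLM-HMM with stimulus and bias inputs, choosing among one to four states on held-out sessions. Refit your regression separately for engaged and disengaged trials (state probability above 0.8, say), keeping the original lags. Removing repetitive runs can itself create apparent switching, so run the same procedure on simulated mice with state changes but no history effects. If repetition survives in engaged trials, it may be real perseveration.

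To reduce the runs, look at when they happen. Late runs with slow licks suggest satiety, so shorten sessions or give smaller drops. Fast licks at or before stimulus onset suggest impulsive responding, which a no-lick period of about a second helps. If it's always the same side, check spout centring relative to that mouse. Also make sure any antibias routine isn't feeding the regression, since correction trials should be excluded.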